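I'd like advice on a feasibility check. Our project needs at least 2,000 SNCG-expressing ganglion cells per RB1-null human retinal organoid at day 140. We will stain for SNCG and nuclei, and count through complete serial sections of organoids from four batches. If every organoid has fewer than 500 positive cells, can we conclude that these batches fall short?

Patchy sampling is the usual objection, but you are counting each organoid from end to end. More interesting is your reliance on one marker in altered tissue, where unrelated cells may share it. The supposedly vessel-specific Cdh5 driver, for example, also marks nerve sheath cells in mouse skin.

Such sharing does occur in your system. Proliferating cone precursors express SNCG after RB1 loss, and can make a dwindling ganglion population appear to grow. To claim that you had enough neurons, you would need to exclude a cone marker in each counted cell.

However, those intruders can only add to a count. Your total is a ceiling on the number of SNCG-expressing ganglion cells, and it would already be below a quarter of your requirement. Removing cone precursors could only lower it further. Run the stain as planned and, with that result, reject the batches.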